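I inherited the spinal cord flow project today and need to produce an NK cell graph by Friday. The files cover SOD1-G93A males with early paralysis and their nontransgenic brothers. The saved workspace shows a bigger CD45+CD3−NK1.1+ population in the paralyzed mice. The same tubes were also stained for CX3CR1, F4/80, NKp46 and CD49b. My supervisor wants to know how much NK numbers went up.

I cannot yet call these extra cells lymphoid. Microglia and CD45-high macrophages can carry NK1.1 in this disease model, and microglial Klrb1c induction argues against mere antibody stickiness. I will first separate CD45-intermediate CX3CR1+ microglia and CD45-high cells with CX3CR1 or F4/80, then count CD3−NK1.1+NKp46+CD49b+ cells among the rest. Only an increase that survives gets labeled NK. Other labs' findings are mixed, so I will also backgate the saved population onto CD45 versus CX3CR1 to see what ours actually contains.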